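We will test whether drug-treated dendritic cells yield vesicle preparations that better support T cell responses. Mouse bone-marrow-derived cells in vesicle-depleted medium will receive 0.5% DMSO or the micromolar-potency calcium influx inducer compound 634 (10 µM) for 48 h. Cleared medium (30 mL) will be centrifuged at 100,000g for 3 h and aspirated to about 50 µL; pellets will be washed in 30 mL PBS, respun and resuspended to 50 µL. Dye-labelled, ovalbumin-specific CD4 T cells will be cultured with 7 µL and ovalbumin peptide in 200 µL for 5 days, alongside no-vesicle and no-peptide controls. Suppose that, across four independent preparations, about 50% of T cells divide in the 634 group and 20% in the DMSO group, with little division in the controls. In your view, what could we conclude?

My first thought is whether compound 634 could reach the T cells, since calcium influx could assist their activation. Leaving 50 µL and washing in 30 mL dilutes it about 600-fold, from 10 µM to roughly 17 nM. Adding 7 µL to 200 µL brings that to roughly 0.6 nM, over a thousandfold below micromolar activity. Free drug is therefore not a credible explanation.

Could it travel in the vesicle membranes instead? To reach 1 µM in the well, the final preparation would need about 1.4 nmol, or roughly 0.5% of all the drug originally added. The pellet holds very little lipid, and reversibly bound drug has hours to escape into the wash. That would take unusually strong retention or precipitation, which nothing here suggests, so I consider it unlikely.

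I also notice that the dose is matched by volume. The treated cells could release more vesicles, more stimulatory vesicles or a different mixture of pelletable material. Any of these could contribute substantially, but they concern the mechanism, while the question is about the preparations.

I would conclude that 634-treated dendritic cells yield vesicle preparations that better support peptide-dependent CD4 T cell proliferation, with about 50% of cells divided versus 20% for the same volume of starting culture. The quiet controls show that both the preparation and the peptide are needed. I would not yet claim greater potency per vesicle, which would require particle counts and a titration at matched doses.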